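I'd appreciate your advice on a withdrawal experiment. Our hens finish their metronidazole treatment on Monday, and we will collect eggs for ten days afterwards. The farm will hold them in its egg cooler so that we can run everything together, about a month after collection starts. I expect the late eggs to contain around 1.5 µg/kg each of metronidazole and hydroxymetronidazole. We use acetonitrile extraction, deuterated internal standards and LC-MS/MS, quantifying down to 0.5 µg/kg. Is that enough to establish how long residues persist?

Arrange for each day's eggs to be homogenised individually and frozen at −20 °C in single-use tubes on the day of collection. Both compounds hold for a month that way. In the cooler they decline, so late eggs could test negative and the hens would seem to clear the drug sooner than they do. Your deuterated standards go in at extraction and cannot account for anything lost beforehand.

If the farm can only refrigerate, plan as follows.

1. Estimate what a month at 4 °C would leave. For metronidazole, 1.5 × 0.40 gives 0.6 µg/kg. For the metabolite, 1.5 × 0.25 gives about 0.4 µg/kg.
2. Since these straddle your limit, add solid-phase extraction with concentration and validate the lower range.
3. Run matrix-matched standards from well below 0.4 µg/kg to above your highest expected starting level.
4. Assay one homogenate fresh, then retest refrigerated replicates after a week or two against new standards. Stored divided by initial gives your own retained fraction.

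The multipliers have little evidence behind them, so never use them to adjust reported values. Give each egg's storage time and temperature with its result.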